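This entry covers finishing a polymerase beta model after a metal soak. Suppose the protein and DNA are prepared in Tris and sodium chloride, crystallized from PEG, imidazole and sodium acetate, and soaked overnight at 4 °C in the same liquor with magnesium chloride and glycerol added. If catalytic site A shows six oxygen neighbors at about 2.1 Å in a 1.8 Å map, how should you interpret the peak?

An ion reveals its identity through its scattering and its ligand distances together, and the crystal's history sets the candidates.

1. Read through the recipes. Growth in concentrated calcium can leave site A mostly calcium despite a day in cold magnesium, according to refinement in one polymerase lambda crystal form. Such a history would call for testing a calcium/magnesium mixture. None of these solutions contains calcium, so the candidates are simply magnesium, sodium or an empty site.
2. Inspect site A on its own, because the ion at site B does not identify its neighbor. A clear peak with six close oxygens rules out an empty site.
3. Refine magnesium with loose distance restraints, so that the data determine the geometry. Sodium scatters almost identically, but sits near 2.4 Å from oxygen.
4. Check the difference map and compare the ion's B-factor with those of its ligands, since a mismatch can expose a wrong occupancy.

If the distances stay near 2.1 Å and no excess density appears, assign magnesium and finish the model.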